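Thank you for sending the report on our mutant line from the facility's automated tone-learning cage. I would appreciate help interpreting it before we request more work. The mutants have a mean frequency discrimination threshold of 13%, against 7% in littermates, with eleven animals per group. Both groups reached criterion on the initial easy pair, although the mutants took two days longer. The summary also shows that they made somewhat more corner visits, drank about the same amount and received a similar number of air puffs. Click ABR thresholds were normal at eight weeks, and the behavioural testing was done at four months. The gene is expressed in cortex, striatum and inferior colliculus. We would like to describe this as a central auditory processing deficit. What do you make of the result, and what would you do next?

The result suggests poorer frequency discrimination, assuming the difference holds across individual animals, but I wouldn't call it central yet. Similar drinking and air puff counts argue against a gross motivational problem, but three alternatives remain.

The first is hearing loss. Clicks can miss frequency-specific loss, and normal thresholds at eight weeks say little about four months, especially on a C57BL/6 background. I'd start with tone-pip ABRs at about 8 to 32 kHz, including the training frequencies, plus DPOAEs, in these same animals as soon as possible. Ask for wave amplitudes and latencies too. Raised thresholds, weak emissions or a smaller wave I point to the ear, whereas a normal wave I with altered later waves supports a central origin.

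The second is scoring. More visits without more drinking could mean mutants dart through more often. Scored as withheld responses, such visits lower d′ and inflate thresholds. Ask now for safe-visit durations by genotype. If there's a distinct brief, pokeless peak, exclude it with one cutoff for both tones and see whether the gap survives. Report both versions, since some quick exits are real avoidance.

The third is learning or response control, given the striatal expression, slower acquisition and extra visits. The existing logs can address this, so request individual psychometric curves, d′ and response bias. Equal performance on easy pairs with a shifted curve suggests a perceptual deficit, while errors throughout, or continuing improvement, suggest a task problem.

If all three checks are clean, I'd test frequency-change prepulse inhibition, which needs no training, then consider collicular or cortical recordings. For now, I'd write "elevated frequency discrimination thresholds in a learned task, with normal click ABR thresholds at eight weeks."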